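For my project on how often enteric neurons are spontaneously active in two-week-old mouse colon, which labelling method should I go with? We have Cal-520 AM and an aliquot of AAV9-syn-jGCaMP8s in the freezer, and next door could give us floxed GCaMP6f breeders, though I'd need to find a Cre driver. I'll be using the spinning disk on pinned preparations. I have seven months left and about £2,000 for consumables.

I'd go with floxed GCaMP6f, provided you can get Cre breeders within about a month. It labels ganglia evenly with little dissection, which matters when damage and patchy loading can change your count of active cells. Wnt1-Cre2 is a common choice but also labels glia, while Baf53b-Cre is neuronal. Ask locally, since importing could swallow your budget. First pups reach two weeks about five to six weeks after pairing, so set up two or three pairs and check cage charges.

Meanwhile, practise with Cal-520, which becomes your main method if no driver turns up. Expose the myenteric plexus and start with 5 to 10 µM plus 0.02% Pluronic for 30 to 60 minutes, then wash for 20 to 30. Expect glial loading and delicate peeling.

The AAV is my last choice. It needs intravenous injection in newborns, at roughly 10^11 genomes each, so one aliquot may not go far and labelling will be incomplete. If expression is weak at two weeks, small transients can sink into the noise and make active neurons look silent, even with the newer sensor. It may express well in colon, but check whether dimmer cells seem quieter before trusting its rates.

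Image in oxygenated Krebs at 35 to 37°C, at 10 to 20 frames per second for a fixed duration. Nifedipine at 1 µM limits movement but may alter activity, so keep it consistent. Finish with high potassium and a HuC/D stain, so that silent neurons make it into your denominator.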